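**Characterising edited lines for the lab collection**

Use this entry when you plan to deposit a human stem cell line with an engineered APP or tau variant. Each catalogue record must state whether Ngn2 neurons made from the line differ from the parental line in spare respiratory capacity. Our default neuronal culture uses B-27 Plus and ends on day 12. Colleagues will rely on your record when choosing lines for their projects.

1. **Split edited and parental neurons between two media when doxycycline stops on day 5.** Presenilin mutants look unaffected at day 12 in B-27 Plus but lose spare capacity in the recipe below. Antioxidants might offset their stress, or the recipe's other changes, such as extra dibutyryl-cAMP, might produce the gap.
2. **Run our default beside the recipe for every line.** Labs report conflicting outcomes, and APP or tau edits need not follow presenilin. The recipe is Neurobasal Plus containing 2% B-27 minus antioxidants, 1% GlutaMAX, 1% CultureOne, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP, 0.5 µg/mL laminin-511 E8, and BDNF and GDNF at 20 ng/mL each. Refresh it every third day.
3. **Assay on days 12 and 20.** The presenilin deficit shows at the earlier date with miR-9/9* and miR-124, but only at the later one with Ngn2 alone.
4. **Divide maximal by basal respiration.** First subtract non-mitochondrial consumption from each, since it distorts the ratio.
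5. **Count cells and repeat.** This guards against ailing controls and batch effects.
6. **Record both conditions.** Recommend the recipe if a new or larger deficit recurs with healthy parental neurons, and otherwise list B-27 Plus.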